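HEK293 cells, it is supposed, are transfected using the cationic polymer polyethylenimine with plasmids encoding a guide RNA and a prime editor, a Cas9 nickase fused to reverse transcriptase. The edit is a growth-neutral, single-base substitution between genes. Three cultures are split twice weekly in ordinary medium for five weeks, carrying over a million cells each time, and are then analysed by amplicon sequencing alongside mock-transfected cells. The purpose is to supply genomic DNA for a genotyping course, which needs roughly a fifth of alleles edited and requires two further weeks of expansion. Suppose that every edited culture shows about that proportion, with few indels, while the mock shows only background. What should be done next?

A fifth of alleles edited is what the course needs, so the question is whether that figure is real and will survive two more weeks of growth.

The edited cultures received plasmids that the mock presumably lacked, and the guide plasmid carries the substitution in its template. Could leftover plasmid be supplying the edited reads? That template is short, and genomic primers flanking the site would not amplify it. Five weeks also means roughly thirty doublings, diluting unreplicated plasmid about a billionfold. Polymerase and sequencing errors would affect the mock equally, and it shows only background. I therefore trust that the substitution is in the chromosomes.

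Cells that took up plenty of plasmid also bore the burden of making the editor, and might have grown more slowly than their neighbours. But that burden fades within the first week or two, as does further editing, so its effects are already included in the measurement. An occasional cell may have integrated a plasmid, but ordinary medium gives it no particular advantage. The substitution itself is neutral and is copied at every division, so I see nothing to push its frequency steadily either way.

Chance could shift the proportion at each split. With a million cells carried over, though, the standard deviation is about the square root of 0.2 times 0.8 divided by a million, or 0.04 percentage points. Four more splits would double that to 0.08, which no class could notice. Agreement among three cultures after ten splits also argues against takeover by a lucky clone. HEK293 cells are aneuploid, which would complicate counting edited cells, but the course needs a fraction of alleles in bulk DNA, and that is what was measured.

I am confident that the proportion will hold closely enough for teaching. Go ahead as planned, expanding the cultures for two further weeks and extracting the genomic DNA for the course.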